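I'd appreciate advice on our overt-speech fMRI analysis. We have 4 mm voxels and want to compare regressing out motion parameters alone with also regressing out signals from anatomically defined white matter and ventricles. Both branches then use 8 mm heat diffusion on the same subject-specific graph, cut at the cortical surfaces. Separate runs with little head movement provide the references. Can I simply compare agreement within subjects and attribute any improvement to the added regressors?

You can, and a paired comparison is the right design. Coarse voxels and a cut graph cause trouble when the competitor is a volumetric Gaussian of equal width. The graph then pools fewer voxels and may score better simply because it smooths less. Your branches share one graph and one diffusion setting, so their averaging weights are identical. Any difference in residual noise comes from the regression, which is what you want to test.

1. Keep the resampling, task model and thresholding rule the same in both branches, accounting for the degrees of freedom used by the extra regressors.
2. Build one reference per subject from the separate runs, and fix it before viewing either result.
3. Calculate Dice, correlation and absolute error over the same voxels for each branch.
4. Report the within-subject differences with confidence intervals.

You need no additional smoothing conditions for this question. If agreement rises, report that the white matter and ventricle regressors improved it under your 8 mm pipeline.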